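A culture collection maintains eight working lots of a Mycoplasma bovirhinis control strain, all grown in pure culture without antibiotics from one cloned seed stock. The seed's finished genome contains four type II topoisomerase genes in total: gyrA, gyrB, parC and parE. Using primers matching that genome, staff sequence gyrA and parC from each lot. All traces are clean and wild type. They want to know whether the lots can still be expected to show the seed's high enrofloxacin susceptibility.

Start with what the drug acts on. Fluoroquinolones inhibit gyrase and topoisomerase IV, and low susceptibility in this species typically accompanies a GyrA Ser83 substitution together with a Ser80 substitution in a ParC protein. Excluding that pattern at the ParC step requires reading every ParC homolog in the cell.

A PCR, however, samples only the genes its primers recognize. In field isolates carrying both parC and the divergent parC′, one reaction reads one of two homologs. A Ser80 change can then sit unseen in the second, which needs its own primers.

For these lots, the count is different. The finished seed genome has a single parC, and pure subcultures have no source from which to acquire parC′. One homolog is present and one was read, so the usual interpretation holds.

Staff should align each translated read with the seed sequence, record that GyrA codons 70–90 and ParC codons 67–87 (E. coli numbering) are unchanged, and predict that all eight lots remain in the higher susceptibility group. Routine quality control can proceed without additional primers.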